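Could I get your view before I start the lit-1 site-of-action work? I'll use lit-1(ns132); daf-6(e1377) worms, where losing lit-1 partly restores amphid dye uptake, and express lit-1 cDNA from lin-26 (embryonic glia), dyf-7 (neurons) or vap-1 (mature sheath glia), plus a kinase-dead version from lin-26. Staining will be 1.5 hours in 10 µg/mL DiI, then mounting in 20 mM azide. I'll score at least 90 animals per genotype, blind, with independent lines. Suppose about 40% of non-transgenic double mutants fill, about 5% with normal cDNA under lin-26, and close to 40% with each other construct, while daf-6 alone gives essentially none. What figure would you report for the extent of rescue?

Rescue here means restoring the daf-6 dye-filling defect, so the relevant range runs from 40% filling in the double mutant to essentially zero in daf-6 alone. Your lin-26 construct covers 35 of those 40 points.

I would consider whether the transgene could block filling simply by damaging the amphid. The kinase-dead result argues against a promoter or array burden. Excess active kinase remains possible, but it would have to abolish filling in most otherwise competent animals, and ordinary complementation is likelier. Checking that the array leaves wild-type filling intact would settle it.

If these are extrachromosomal arrays, mosaic loss could leave some amphids unrescued. That would make your estimate slightly conservative, with only five points left to explain.

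I would report about 88% rescue, calculated as (40 − 5)/(40 − 0), or “nearly 90%”, alongside the raw percentages and each line's non-transgenic siblings. With 90 animals per group, a rough 95% interval is 70 to 95%. The other constructs show no detectable rescue. This supports a kinase-dependent requirement in embryonic lin-26-expressing cells, consistent with glia, bearing in mind that the promoter is also active in other non-neuronal epithelia.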